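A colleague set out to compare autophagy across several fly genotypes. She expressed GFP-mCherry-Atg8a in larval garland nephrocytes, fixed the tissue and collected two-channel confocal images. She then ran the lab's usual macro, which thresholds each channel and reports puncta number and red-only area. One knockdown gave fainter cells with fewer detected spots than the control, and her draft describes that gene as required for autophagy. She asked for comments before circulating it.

The conclusion may be backwards, because faint nephrocytes suggest increased autophagy. These highly degradative cells seem to digest the reporter so rapidly that they never display the large vesicles familiar from fat body. As autophagy rises, the signal fades and fewer pixels pass the macro's threshold. When autophagy is blocked, reporter builds up. Red-only area does not rescue the analysis, since mCherry is irregular here, possibly because the cleaved tag aggregates.

The main revision is to replace the macro's output with whole-cell GFP intensity, as follows.

1. Confirm that all crosses share a driver, temperature and number of UAS transgenes. Otherwise, dimness might simply reflect lower expression.
2. Run a neutral control, Tor RNAi for induction and Atg5 RNAi for inhibition alongside the test genotypes. Tsc1 RNAi adds an indirect block.
3. Use those controls to fix acquisition settings, with faint cells above background and bright cells below saturation.
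4. Trace each cell in a consistent plane and record mean GFP minus background, without segmenting spots.
5. Average within each larva under one selection rule, such as its three brightest representative cells.
6. Divide each larval average by the mean of the control larvae. A result under one suggests more autophagy, and a result over one suggests less.
7. Use animals as the statistical replicates, starting with five to ten per genotype and adjusting to the control effects.

Support for this readout is limited, and experience differs between laboratories. She should rely on it only if her own Tor cells become dimmer and her Atg5 cells brighter.

Because protein synthesis and cell size also affect intensity, the faint knockdown deserves electron microscopy to look for autophagic vesicles. It would also help to show that Atg5 co-knockdown restores its signal. The revised draft should present the values as a relative index, since they do not give a degradation rate.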